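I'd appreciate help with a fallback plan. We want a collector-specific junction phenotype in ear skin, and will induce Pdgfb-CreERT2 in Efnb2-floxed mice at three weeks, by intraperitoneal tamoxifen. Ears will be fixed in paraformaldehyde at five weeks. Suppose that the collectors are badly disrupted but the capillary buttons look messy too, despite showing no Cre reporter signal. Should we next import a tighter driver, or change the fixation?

Both fixes assume that confining a deletion will confine its consequences. That needn't hold where one compartment discharges into another, because cells with a perfectly normal genome still depend on a working exit.

Your capillaries discharge into the collectors you are disrupting. A tighter driver that damaged those collectors equally could reproduce the whole picture, costing you months of breeding, and blaming fixation could make you discard a real phenotype.

Under your conditions, disorganized buttons in spared capillaries are the expected result. They appear within two weeks and need no additional stress. Failing drainage probably explains them, but the evidence is images of junctions, without flow measurements.

I would test that explanation next. Process tamoxifen-treated Cre-negative littermates in the same staining batch, where tidy buttons would argue against a fixation problem. Make sure the messy vessels are truly unrecombined capillaries by following them to their blind ends, because LYVE1 can appear on mutant collectors. Harvest some ears earlier, say at four and eight days, and assess clearance of an intradermal tracer. If the damage is secondary, collectors should deteriorate first and drainage should be impaired. In that case keep your driver, and report the capillary changes as a likely indirect consequence of collector disruption.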